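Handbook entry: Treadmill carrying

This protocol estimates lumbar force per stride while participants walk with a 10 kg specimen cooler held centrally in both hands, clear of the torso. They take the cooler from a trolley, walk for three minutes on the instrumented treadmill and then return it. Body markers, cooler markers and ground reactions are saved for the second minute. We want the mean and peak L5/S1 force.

Hand forces derived from mass become unreliable when a surface supports part of the load. That happens in the first and last quarters of a lift, where spinal peaks may be overstated by up to around 25% and drawn towards pickup or placement. Our saved minute contains no trolley contact, so the ordinary calculation is suitable and instrumented handles are unnecessary.

1. Differentiate the smoothed cooler position twice to obtain acceleration a, because the load bounces with each step.
2. Give each hand F = −(m/2)(a − g), where m is 10 kg and g is the gravity vector. Equal shares suit this symmetric carry.
3. Run inverse dynamics with the measured ground reactions. Add no cooler mass to the model, since the hand forces already represent it.
4. Check your own setup, as agreement differs among laboratories. The vertical pelvis residual, or artificial balancing force, should stay under 5% of net external force, comparing peak with peak and root-mean-square with root-mean-square. Averages alone miss brief faults.
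5. Report stride means and peaks directly, because none coincides with a transfer.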